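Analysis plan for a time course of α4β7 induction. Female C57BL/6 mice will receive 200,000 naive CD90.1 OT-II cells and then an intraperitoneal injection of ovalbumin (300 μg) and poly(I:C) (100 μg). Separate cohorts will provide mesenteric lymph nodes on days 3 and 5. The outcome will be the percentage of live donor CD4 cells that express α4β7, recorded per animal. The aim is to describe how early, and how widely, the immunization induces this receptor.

The day 3 cohort will include a second arm receiving 5,000 cells. Under this immunization, a 200,000-cell transfer raises the early α4β7+ fraction relative to that dose, so a single-arm analysis would attribute some of the effect of cell number to the immunization.

Mice will be randomly assigned to the arms, immunized identically and harvested on the same day. Staining and gating will be common to both, and the mouse will be the unit of analysis.

The dose contrast will be the mean percentage at 200,000 cells minus the mean at 5,000. Its 95% confidence interval will be the contrast ± t × √(s₁²/n₁ + s₂²/n₂), where s is each arm's standard deviation, n is its number of mice, and t uses Welch's degrees of freedom. The contrast will be interpreted as a difference in receptor expression, since its consequences for gut entry are not established.

Day 5 will use the large transfer alone, because fractions are similar across doses by then. Every presentation of the day 3 result will give both transfer sizes, both means, and the contrast with its interval.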